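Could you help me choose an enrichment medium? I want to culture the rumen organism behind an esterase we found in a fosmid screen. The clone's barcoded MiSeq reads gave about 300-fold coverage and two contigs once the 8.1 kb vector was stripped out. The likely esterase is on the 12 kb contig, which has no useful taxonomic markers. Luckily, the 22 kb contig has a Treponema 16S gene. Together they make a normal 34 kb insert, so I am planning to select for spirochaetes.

Your marker and your enzyme sit on different contigs, and nothing yet shows that they came from the same cell. Ligation can build a single fosmid from two unrelated fragments and two vector copies. MiSeq assembly would fold those copies into one, and stripping the vector would leave your two contigs. Your circle would be 42.1 kb with one backbone or 50.2 kb with two, both inside the packaging window of roughly 38 to 52 kb. How often this happens is uncertain, but I would settle it before spending months on cultures.

Start by restreaking, because a mixed stock would confuse the checks. Using unstripped reads from the pure clone, see how many contig ends run into vector. Expect two for an interrupted insert and four for independent inserts. Then divide the vector's median depth by that of the contigs, which your barcoding permits. The ratio should be near the number of backbones, although coverage bias can shift it. Both checks are reasoned from the structure and remain unproven shortcuts.

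The answer will come from long reads. Close the circle with vector included, and insist on reads that pass from unique DNA through each full backbone and out into unique DNA again. Confirm it with an enzyme cutting once in the vector and never in the contigs. One fragment indicates one backbone and two indicate two, and their sizes should total your assembly.

If reads or a sequenced PCR product show a vector-free join, the Treponema assignment can guide your enrichment. If vector intervenes at both joins, that 16S gene tells you nothing about the esterase's owner. Classify the 12 kb insert from its own composition and gene matches, allowing for clipped genes at its edges. Also express the candidate esterase alone, since either insert might supply the activity.

Meanwhile, record two contigs, possibly from one insert and possibly cloned independently, with their linkage unknown.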